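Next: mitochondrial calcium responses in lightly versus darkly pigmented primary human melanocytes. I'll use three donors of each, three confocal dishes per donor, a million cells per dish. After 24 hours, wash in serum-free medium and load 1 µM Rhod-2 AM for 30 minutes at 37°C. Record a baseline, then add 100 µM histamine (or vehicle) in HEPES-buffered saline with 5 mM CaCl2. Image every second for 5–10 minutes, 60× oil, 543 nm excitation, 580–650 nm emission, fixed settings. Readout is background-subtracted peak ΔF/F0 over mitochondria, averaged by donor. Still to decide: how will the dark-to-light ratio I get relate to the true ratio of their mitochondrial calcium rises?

What I detect is light from calcium-bound Rhod-2, scaled by the amount of dye and by how much light gets in and out. Melanin absorbs at both my wavelengths, so dark cells may look dimmer, and loading or mitochondrial mass may differ too. But these factors multiply ΔF and F0 alike. If pigment halves both, ΔF/F0 is unchanged, and pigment distribution should shift little in the seconds before the peak. With identical calcium responses, I would see noisier traces of about the same height.

An additive signal would not cancel. Pigment autofluorescence or dye trapped in melanosomes could inflate F0 without responding, and subtracting cell-free background would miss it. If that made up a fifth of baseline in dark cells alone, my ratio would be 20% low. However, melanin fluoresces weakly at 543 nm and tends to quench bound dye, while confocal mitochondrial regions exclude much of the rest. I expect a small effect, which unloaded dark cells and the staining pattern will let me check.

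Rhod-2 also saturates, with a dissociation constant of roughly 0.6 µM, so large rises in both groups would pull the ratio toward one. That limits precision about magnitude without creating a pigment-dependent difference. Ionomycin at the end will show how much headroom I had.

I therefore expect my dark-to-light ratio to track the true ratio in direction and approximate size, given similar resting calcium and peaks below saturation. It needs no correction for melanin absorption or loading, and I'll report it as a ratio of relative responses.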